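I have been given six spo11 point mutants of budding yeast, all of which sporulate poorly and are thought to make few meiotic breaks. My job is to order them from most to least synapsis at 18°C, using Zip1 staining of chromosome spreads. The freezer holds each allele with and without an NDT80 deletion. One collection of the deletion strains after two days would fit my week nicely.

I should use the NDT80 strains and harvest each at its own prophase peak, found by a pilot time course. Two days of ndt80 arrest can take a mutant that barely synapses to synaptonemal complex in nearly every nucleus, probably because weak Spo11 keeps cutting. Other alleles gain little, so even identical arrests could scramble my order. To match stages, I will costain for Red1, pick at least 100 positive nuclei per sample, and report the fraction with two or more Zip1 lines. If those nuclei are scarce, I will search more slides.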